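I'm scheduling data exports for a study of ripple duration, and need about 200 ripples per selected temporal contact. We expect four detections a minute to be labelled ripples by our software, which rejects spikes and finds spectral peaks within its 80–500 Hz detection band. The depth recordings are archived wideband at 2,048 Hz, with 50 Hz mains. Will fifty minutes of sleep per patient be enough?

Your arithmetic relies on a label from a search that stops where the detection band stops. A bounded search returns an answer within its bounds even when the truth lies beyond them, and brief signals are spectrally wide enough to be detected from beyond them.

For you, the outsiders are strong gamma bursts at around 65 or 70 Hz. They get through steep filters, survive spike rejection because they really oscillate, and emerge labelled as ripples. Fifty minutes might therefore yield only about 150 true ripples, with gamma mixed into your durations.

An 80–500 Hz detection can have its peak below 80 Hz, so measure your real yield before fixing the schedule. Export a short wideband sample from each patient. For every event, run a Stockwell transform on the surrounding second of unfiltered data, and find the distinct peak between 60 and 500 Hz at the moment when the filtered envelope is largest. Tally peaks under 80 Hz separately as gamma. Pencil in about seventy minutes, but since the fraction varies with patient and detector, set the final length by dividing 200 by each contact's rate of events peaking from 80 to under 250 Hz.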